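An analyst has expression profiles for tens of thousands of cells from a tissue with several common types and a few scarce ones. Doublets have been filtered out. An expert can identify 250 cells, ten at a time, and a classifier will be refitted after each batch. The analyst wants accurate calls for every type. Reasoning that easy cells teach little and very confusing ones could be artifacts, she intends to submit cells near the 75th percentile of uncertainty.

Question 1. Will her accuracy fall between that of random selection and that of choosing the most uncertain cells?

Answer. She should expect it to fall below both. Random selection covers the population and puts a quarter of its labels in the most uncertain quartile. Her narrow band gives up the coverage and skips the tail every round. That is a plausible, unconfirmed reason for its poor showing.

Question 2. What should go into each batch?

Answer. It should hold the ten unlabeled cells with the greatest entropy, H = −Σ p log₂ p, using class probabilities from a random forest fitted to about 20 principal components. Filtering has already addressed doublets, and she can inspect and reject any remaining suspects one by one.

Question 3. Could she retreat only to the 95th percentile?

Answer. She should test that first. With reference labels, she can compare it against top-entropy and random selection at equal budgets, scoring held-out balanced accuracy over about ten train-test splits. Drawing from everything above a percentile is a different rule and needs its own check.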